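Five Cas9 target sites in a row make a DNA circle very likely to break as it is copied in frog egg extract. That seems ideal for studying repair, yet completed repair can vanish, probably because the strand-nicking enzyme clings to the DNA. With one site, breaks are fewer but repair is detectable.

The general point is that starting a process more forcefully can prevent it from finishing. A blank result at the highest setting may therefore say little about what is possible. Consider a case from plant genetics.

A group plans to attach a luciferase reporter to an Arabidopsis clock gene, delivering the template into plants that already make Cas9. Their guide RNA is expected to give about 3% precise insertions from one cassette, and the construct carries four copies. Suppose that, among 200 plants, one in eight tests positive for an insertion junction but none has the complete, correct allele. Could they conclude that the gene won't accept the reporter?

They could not. Their repeated cassettes, like the repeated sites, are meant to start more repair events, while success depends on how many end properly. The gene could be blamed for a fault of the construct. The match is imperfect, since extra guide copies may not even increase cutting, and obstruction by Cas9 is only one unproven explanation in plants.

Still, when one cassette is efficient, adding others can make precise knock-ins several times rarer while leaving junction positives abundant. Experience varies between laboratories, so the group should test this by running a single-cassette construct alongside. About 100 plants should give at least one precise event at the expected rate, though a firm comparison needs more. Both constructs should be judged by correct full-length alleles, amplified with primers outside both of the template's matching arms.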